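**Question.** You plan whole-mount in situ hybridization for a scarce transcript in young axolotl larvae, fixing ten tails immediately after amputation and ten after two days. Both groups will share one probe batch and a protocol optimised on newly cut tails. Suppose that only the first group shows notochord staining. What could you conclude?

**Model answer.** The method was tuned on open tissue but must also work on covered tissue. Whatever lies beyond a reagent's reach is scored as missing. Coarse cellulose powders, for example, yield too little glucose under an acid treatment that suits finer ones, probably because acid enters them slowly.

Here, epithelium growing over the stump may exclude the probe, so steady expression could look like a shutdown. Downregulation cannot yet be concluded.

Staining should be calibrated on healed tails. In Xenopus, conditions adequate for fresh cuts can miss notochord expression a day later. Signal returns with 15 minutes of proteinase K, 10-minute washes in PBS with 0.2% Tween, and about 24 hours in BM Purple with levamisole. The same failure is only suspected in axolotls, so I would pilot those conditions on two-day tails beside sense controls. I would then section unstained tails and hybridize the sections, where a true loss should still be evident.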